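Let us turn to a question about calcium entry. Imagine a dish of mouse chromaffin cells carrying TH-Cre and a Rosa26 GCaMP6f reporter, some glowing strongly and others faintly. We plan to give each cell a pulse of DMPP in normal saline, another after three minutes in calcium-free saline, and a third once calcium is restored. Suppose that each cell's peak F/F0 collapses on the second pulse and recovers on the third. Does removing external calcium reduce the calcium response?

Yes, it does. You would have reason to hesitate if we were ranking different cells. In these cultures, barely fluorescent cells give ratios seven- to eightfold smaller than bright ones, and you should check their indicator level before attributing that gap to calcium.

But look at what we are comparing. Each cell serves as its own control over a few minutes, so it has the same amount of indicator throughout, and the recovery shows that the signal hasn't simply bleached away. Take the ratios as usual, and report a reversible reduction in the calcium response.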